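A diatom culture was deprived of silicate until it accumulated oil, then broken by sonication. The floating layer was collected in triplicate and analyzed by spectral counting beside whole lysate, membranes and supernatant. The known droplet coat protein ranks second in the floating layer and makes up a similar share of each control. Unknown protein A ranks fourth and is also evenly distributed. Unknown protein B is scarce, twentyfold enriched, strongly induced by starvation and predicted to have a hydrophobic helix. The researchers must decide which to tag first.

**Does the coat protein's distribution mean the isolation must be repeated?**

No. Ratios compare shares of samples. Debris may lower a coat protein's share of the floating layer, while shed coat may raise its share of the controls. These explanations are unproven, but a true resident can be unenriched in usable material. Confirm that the marker is abundant and that staining shows intact droplets. Do not derive a cutoff from its ratio.

**Which unknown goes first, and by what calculation?**

Choose A, unless it is an obvious contaminant. Calculate (count/length) divided by the sample's sum of (count/length), and average across replicates. Among proteins with two or more peptides and detection in every droplet replicate, a place in the top tenth is sufficient qualification. Enrichment helps decide between similarly abundant candidates.

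**Should B's induction and helix reverse that order?**

They should not. Starvation induces many unrelated proteins, and droplet residents can lack both induction and an anchor. B remains eligible at lower priority. Support for this ranking is limited, so verify each fusion against a neutral lipid stain.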